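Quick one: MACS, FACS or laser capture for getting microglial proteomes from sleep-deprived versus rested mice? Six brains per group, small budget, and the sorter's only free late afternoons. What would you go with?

I'd go with CD11b MACS. It's cheap and lets you collect both groups at the same circadian time, without the sorter dictating your sleep protocol.

Perfuse with cold PBS, Dounce on ice, remove myelin with 30% Percoll, and run two successive columns. Avoid warm digestion, which activates microglia. Expect roughly 100,000 to 300,000 cells per brain, enough to analyze each mouse separately with SP3 and label-free DIA. Balance groups within each prep day, and wash out BSA before lysis.

MACS also captures border macrophages, so check CD11b and CD45 by flow on a practice brain. FACS is better if excluding those cells is essential and you can shift the light cycle to suit the sorter. Laser capture only makes sense for regional questions, and brings substantial neuropil contamination.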